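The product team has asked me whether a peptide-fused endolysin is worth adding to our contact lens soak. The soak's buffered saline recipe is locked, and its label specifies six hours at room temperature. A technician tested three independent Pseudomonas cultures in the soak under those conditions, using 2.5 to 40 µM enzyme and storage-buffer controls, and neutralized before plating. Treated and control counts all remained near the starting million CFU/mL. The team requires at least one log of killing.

A viable count shows what a fused endolysin does in the particular liquid, and over the particular time, used for the assay. That becomes a problem when a convenient screening buffer stands in for all possible conditions. A candidate can do nothing in salt-free Tris at pH 7.4 and still kill in HEPES or in Tris at pH 8.0. If we were free to choose a formulation, I would cross those buffers with pH and exposure time before rejecting it.

Here, though, the recipe is locked and the assay was run in the soak itself, at the labeled time and temperature. There is no gap between the screening conditions and the conditions of use. Killing in dilute HEPES could not change this decision, so I'll analyze the counts in the ordinary way.

First, I'll convert colonies to CFU/mL using the dilution and plated volume. No plates call for a detection-limit estimate, since counts stayed high.

Second, I'll record that the controls held near their starting density, which makes them a sound baseline, and that samples were neutralized before plating.

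Third, I'll calculate log10(control CFU/treated CFU) at six hours for each dose, pairing tubes from the same culture.

Fourth, I'll look at every dose individually, because the highest concentration is not necessarily the most effective, and report the mean and spread across the three cultures.

Fifth, I'll compare those values with the preset requirement. One log would mean falling to about a hundred thousand CFU/mL, and counts still near a million plainly miss it.

I'll recommend rejecting the enzyme for this product, with no further screening. The report will say that it produced no detectable killing of the tested strain in this soak at 2.5 to 40 µM over six hours at room temperature. It will make no claim about activity elsewhere.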